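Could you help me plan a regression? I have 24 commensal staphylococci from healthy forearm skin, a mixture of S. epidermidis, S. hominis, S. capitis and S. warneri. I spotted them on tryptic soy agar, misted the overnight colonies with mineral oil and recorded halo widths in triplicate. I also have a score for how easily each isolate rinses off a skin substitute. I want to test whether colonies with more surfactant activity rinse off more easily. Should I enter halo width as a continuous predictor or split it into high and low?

Check the predictor before fitting anything. Your species make different phenol-soluble modulins, and halo width depends partly on how far those peptides travel. Poorly soluble ones appear to stay near the colony, so your most active colony could land in the "low" group. Triplicates cannot remove that bias. Its size and frequency are unknown, so measure all 24 a second way.

1. Grow unsprayed colonies from three independent cultures under your original conditions.
2. Scrape each into 500 µL of sterile water and vortex for 10 seconds. If colony sizes differ, matching optical densities is sensible.
3. Place 20 µL on flat Parafilm, photograph after one minute and measure the diameter. Include water and 1% SDS controls.
4. Calculate (sample − water) / (SDS − water) as a working score.
5. Plot that score against halo width and retest isolates that disagree.

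Use drop spreading as your continuous predictor of activity recoverable from the colony, remembering that water may miss some very hydrophobic peptides. Fit halo width separately as reach across the surface, and do not average the two.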